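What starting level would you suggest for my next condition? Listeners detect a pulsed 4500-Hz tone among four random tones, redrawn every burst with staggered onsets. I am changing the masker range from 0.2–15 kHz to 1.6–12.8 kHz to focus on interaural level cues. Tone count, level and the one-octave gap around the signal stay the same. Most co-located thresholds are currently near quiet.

Start about 20 dB higher, and raise the staircase ceiling within safe limits. Density alone predicts around 4 dB, but confining random tones to three octaves around the signal largely removes the ease of picking it out. Masking can reach on-frequency levels despite your gap.

Because the 20-dB figure has limited support, check it in a pilot. Measure thresholds with the same tone count, level and timing, placing the tones within a third of an octave of 4500 Hz. Take that as each listener's expected co-located threshold, and start above it.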